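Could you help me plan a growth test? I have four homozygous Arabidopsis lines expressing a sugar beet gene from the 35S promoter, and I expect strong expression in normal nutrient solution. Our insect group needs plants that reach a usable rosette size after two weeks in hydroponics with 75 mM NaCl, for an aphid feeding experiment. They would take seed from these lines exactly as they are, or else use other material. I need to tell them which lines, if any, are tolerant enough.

Most people would start by growing the lines in the intended salt solution and measuring the plants, and that is the right approach here.

More is needed when the aim is to decide whether a gene can protect. A 35S transcript can be plentiful without stress and fall steeply on salt, as is known for willow SmAP2-17 in Col-0 on 100 mM NaCl. Such a fall probably hides protection, so a verdict on a gene requires expression measurements under both conditions. Your colleagues, though, will take these very lines unchanged. A stunted plant is of no use to them whatever its transcript is doing, so growth answers your question directly.

1. Agree on the minimum rosette size, and the proportion of plants that must reach it, before you sow. Include any requirement for healthy leaves.
2. Use the seed batches you would actually hand over, and include wild type for comparison.
3. Raise the plants together, then move them into solution with either no added salt or 75 mM NaCl, at the age planned for the aphid work.
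4. Set up at least three separate tanks per treatment. Put every genotype in each tank and randomise their positions.
5. Match the insect group's lighting and schedule of solution changes, and keep the salt concentration steady for the two weeks.
6. Record survival, rosette diameter and leaf damage. Summarise each line within each tank, and treat tanks as the replicates.
7. Compare the salt results with the agreed standard. Use the unsalted plants to confirm that the system supported normal growth.

Describe any failure as that line being insufficiently tolerant under these conditions, since you are making no claim about the beet gene's potential. You can leave out the additional qRT-PCR. Hand over the lines that consistently meet the standard, and if none does, tell the group to use other material.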